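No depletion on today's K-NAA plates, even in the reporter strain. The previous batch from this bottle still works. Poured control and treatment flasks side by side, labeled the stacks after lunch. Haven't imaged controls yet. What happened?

My best bet is that the stacks were swapped when you labeled them, so your "K-NAA" plates are the controls. Image the reporter on the plates labeled control now. If none are on there yet, put a few on each new stack and on an old working plate, then look after one to two hours, or your usual depletion time.

Provided the old plate works, the result narrows it down:

- If the "controls" deplete, the labels were swapped or the K-NAA went into the wrong flask. Test a plate from the top, middle and bottom of each stack, and relabel if they agree. If the stacks are mixed, discard them and repour.
- If neither new stack depletes, the K-NAA was probably left out or badly underdosed. Check your calculation and how much stock is gone. For 1 mM you need about 224 mg per liter, or 10 ml of a 100 mM stock. If you made a new solution for this pour, remake it.
- If depletion is weak or varies between plates, suspect a low dose or poor mixing. Repour, adding the stock at about 55°C and swirling thoroughly.

The bottle is an unlikely culprit, since K-NAA is stable, and the working older plates suggest that your worms and imaging are fine.

If you need plates right away, use the previous batch with its own controls. You can also spread stock onto plates you've confirmed have no auxin. Use 100 µl of 100 mM per 10 ml of agar for 1 mM, let it diffuse overnight, and check with the reporter. Any experimental worms on the "control" plates may have been exposed, so restart with unexposed animals unless you can confirm a clean swap.

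Next time, stripe the empty treatment plates with a colored marker before pouring, and put matching tape on the flask as the K-NAA goes in.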